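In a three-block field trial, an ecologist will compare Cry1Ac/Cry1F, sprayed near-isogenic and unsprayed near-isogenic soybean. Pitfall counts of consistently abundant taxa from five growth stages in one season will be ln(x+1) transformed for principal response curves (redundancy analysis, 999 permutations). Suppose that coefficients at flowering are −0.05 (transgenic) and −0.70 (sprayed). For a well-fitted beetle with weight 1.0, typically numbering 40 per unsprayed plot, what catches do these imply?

Let's start with what the curve encodes. The treatment coefficient times the taxon weight gives the fitted difference from the unsprayed control on the ln(x+1) scale, provided we have removed any software rescaling of the scores. Our control beetle sits at ln(41), or about 3.71. Subtracting 0.05 and 0.70 gives 3.66 and 3.01, equivalent to multiplying 41 by 0.951 and 0.497.

Could the linear model be misleading us? Redundancy analysis struggles when taxa rise, peak and disappear along a long gradient, roughly three to four standard deviations of turnover, where samples at opposite ends share few species. Here we have one crop, one season and taxa that remain abundant throughout. Our largest stated contrast is only twofold, far short of species replacement. Growth stage also enters as a category, with its main effect removed, so a beetle peaking at flowering isn't forced onto a straight line through time. Since this beetle is well fitted, we have little reason to suspect distortion.

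Next we check whether we run out of room at the bottom of the scale. Adding one distorts ratios when catches fall to a few individuals. Here it adds 2.5% to a catch of 40 and about 5% to a catch of 20, against a spray effect of roughly 50%. Ignoring it would shift our answer by only about half a beetle, and we can simply subtract it after back-transforming.

So at flowering we expect 41 × 0.951 − 1, or about 38 beetles per transgenic plot, and 41 × 0.497 − 1, or about 19 per sprayed plot, compared with 40 per unsprayed plot. These are typical catches in the geometric-mean sense, about 5% lower in the transgenic soybean and roughly halved by spraying.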